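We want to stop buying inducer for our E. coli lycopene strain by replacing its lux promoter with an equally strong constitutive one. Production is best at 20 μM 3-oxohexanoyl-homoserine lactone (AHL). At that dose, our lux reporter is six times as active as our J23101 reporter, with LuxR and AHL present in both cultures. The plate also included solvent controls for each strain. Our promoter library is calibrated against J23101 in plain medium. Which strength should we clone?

Recalculate your target before cloning. LuxR with AHL can repress J23101, so your sixfold figure may be several times too high on the library's scale, leading you to overexpress the pathway.

Take background-subtracted synthesis rates per OD during exponential growth, and divide the induced lux rate by the solvent-only J23101 rate. Choose promoters bracketing that value. If your reference lost three quarters of its activity, for example, the target would be 1.5.

This effect is not widely characterized, so compare your dosed and solvent-only J23101 wells to see its size in your cells.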